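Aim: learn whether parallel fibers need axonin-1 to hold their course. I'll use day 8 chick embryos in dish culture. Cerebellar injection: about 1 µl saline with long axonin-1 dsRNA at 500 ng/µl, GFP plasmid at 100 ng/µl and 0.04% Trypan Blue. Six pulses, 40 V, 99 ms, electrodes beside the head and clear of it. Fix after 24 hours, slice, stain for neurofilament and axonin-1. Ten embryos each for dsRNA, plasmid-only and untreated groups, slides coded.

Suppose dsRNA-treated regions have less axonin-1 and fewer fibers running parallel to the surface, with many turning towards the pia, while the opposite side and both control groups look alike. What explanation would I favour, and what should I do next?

I would favour the explanation that parallel fibers need axonin-1 to hold their course parallel to the surface. Next I should quantify the misrouting and repeat the knockdown with a second, non-overlapping dsRNA.

Axonin-1 is an adhesion molecule on young granule cell axons, well placed to let their growth cones follow neighbouring fibers. The protein falls in the same regions where the fibers go astray. They still grow but turn towards the pia, which points to faulty guidance more than a failure to extend. Twenty-four hours is enough for this, because newly differentiating cells must make fresh axonin-1 as they put out their axons.

Could the injection or pulses have damaged the surface and drawn fibers towards it? If so, plasmid-only embryos should show the same defect, since they receive the same needle, dye and current. They look like untreated embryos, so the procedure is not the cause. The normal opposite side also argues against developmental delay or poor health in dish culture, and coded slides guard against biased scoring.

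For the measurements, I will use matched slice planes and cerebellar levels, locating treated regions by GFP. I will record fiber angles relative to the pia, the fraction turning outwards, total fiber density and axonin-1 intensity, treating each embryo as one replicate. Stronger misrouting where axonin-1 is lowest would support the explanation.

In the repeat, the second dsRNA should reproduce the defect, while an unrelated dsRNA at the same concentration should leave the fibers parallel, giving the standard confirmation of specificity. I can then move on to mechanism: trace individual GFP-labelled axons to see where they turn, check whether unlabelled neighbours also stray, and knock down candidate binding partners such as NgCAM and NrCAM to ask what the growth cones are following.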